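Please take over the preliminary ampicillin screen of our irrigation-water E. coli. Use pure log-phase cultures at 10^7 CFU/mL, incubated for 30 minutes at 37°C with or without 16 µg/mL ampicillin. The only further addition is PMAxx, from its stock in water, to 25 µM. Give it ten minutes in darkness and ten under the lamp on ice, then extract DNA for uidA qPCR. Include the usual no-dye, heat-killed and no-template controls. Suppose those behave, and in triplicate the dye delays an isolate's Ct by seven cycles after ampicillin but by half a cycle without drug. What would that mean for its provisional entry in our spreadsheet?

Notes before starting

Seven cycles is roughly a 130-fold loss of amplifiable uidA, against about 1.4-fold without drug. Taken at face value, around 99 percent of the template became accessible to PMAxx after ampicillin. I need to decide whether anything other than susceptibility would do that.

The dye reports envelope failure, which would make it a poor readout for many antibiotics. Ampicillin, though, blocks wall cross-linking, and growing E. coli then bulge and lyse. Thirty minutes is quick, but these are log-phase cells at 37°C, so the mechanism fits. It makes no difference whether the dye enters damaged cells or meets spilled DNA, since both mean the drug breached them.

Could the handling have opened cells that were only stressed and would have recovered? A detergent enhancer or a solvent might, but the stock is in water and nothing else goes in. The lamp step is on ice, and the untreated cells get the same dye, chilling and light with only half a cycle of delay. Comparing with and without dye within each treatment also removes any difference in growth between tubes. These are pure cultures, so irrigation-water debris and other species are irrelevant.

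The inoculum is about twenty times that of a standard MIC test, which would help a beta-lactamase producer destroy the drug. That pushes towards a small shift and cannot explain a large one. As for concentration, 16 µg/mL is one dilution above the usual susceptible limit of 8, so a borderline isolate could respond somewhat. But I would not expect one sitting at its MIC to lose nearly the whole population within half an hour, and a preliminary screen is not claiming an MIC anyway.

None of these gives me a reason to doubt the straightforward interpretation, and with agreeing triplicates and well-behaved controls I am fairly confident in it. I will run the protocol as handed over and enter such an isolate as provisionally ampicillin-susceptible, with its shifts of 7 and 0.5 cycles alongside.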